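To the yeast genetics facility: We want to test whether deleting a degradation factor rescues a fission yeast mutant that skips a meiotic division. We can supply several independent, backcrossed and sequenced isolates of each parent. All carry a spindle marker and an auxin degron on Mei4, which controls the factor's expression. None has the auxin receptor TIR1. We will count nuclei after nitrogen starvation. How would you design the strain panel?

Spontaneous suppressors are the usual concern, but your independent, sequenced isolates cover that well.

What catches our eye is that every parent has an altered regulator of the gene under test. An appended sequence can reduce a protein's abundance just by being there. Normal cells often tolerate this, whereas cells with a damaged pathway may change their behaviour entirely. A uniform background is then no guarantee of a uniform effect.

If tagged Mei4 is scarce, it could restore the division itself, or enable your deletion to do so, and you would overstate what the deletion achieves. We don't know that it is scarce. However, in budding yeast a degron can cut the meiotic transcription factor Ndt80 roughly tenfold with no auxin or TIR1, hardly disturbing normal meiosis while strongly suppressing spo13Δ.

We would therefore treat tagged mei4 as a mutant allele and build eight genotypes: wild type, both single mutants and the double, each with tagged or native Mei4. The untagged double and the tagged division mutant come first. Please compare Mei4 levels across matched meiotic stages too, with an antibody that recognises Mei4 itself, so that both forms are visible.

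Calculate rescue as double mutant minus division mutant, separately for each background, with errors from independent cultures. Credit the deletion if rescue survives removal of the tag, and report a joint effect if it takes both. If the tag changes neither abundance nor the mutant phenotypes, you can use your tagged stocks and interpret them normally.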